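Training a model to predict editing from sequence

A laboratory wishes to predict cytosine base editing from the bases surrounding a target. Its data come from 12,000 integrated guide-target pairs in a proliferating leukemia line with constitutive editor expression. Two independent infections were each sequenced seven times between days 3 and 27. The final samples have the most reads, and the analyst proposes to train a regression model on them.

A model inherits the faults of its training values, so the choice of harvests comes before the choice of algorithm. From about three weeks after infection, measured editing may decrease and vary more between cultures, possibly because cells with weak editor activity multiply faster. Deep sequencing merely measures that altered population precisely. A model fitted to it would underpredict editing and learn from noisier values.

Prepare the training values as follows.

1. Require 100 reads per guide in all compared samples.
2. Tabulate mean editing at positions 4–8, replicate correlations and between-day correlations.
3. Identify an unbroken run of days with near-peak editing and close agreement. Days 10–17 are a provisional choice, supported by a single cell line. Admit the final samples only if they meet the same criteria.
4. For each infection, guide and position, divide the run's total edited reads by its total reads.
5. Inspect correlation and mean squared difference between infections, then merge them.
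6. Divide by each guide's correctly paired fraction, measured in an early sample, to allow for lentiviral recombination.

Fit the model to these values and evaluate it on guides withheld from training.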